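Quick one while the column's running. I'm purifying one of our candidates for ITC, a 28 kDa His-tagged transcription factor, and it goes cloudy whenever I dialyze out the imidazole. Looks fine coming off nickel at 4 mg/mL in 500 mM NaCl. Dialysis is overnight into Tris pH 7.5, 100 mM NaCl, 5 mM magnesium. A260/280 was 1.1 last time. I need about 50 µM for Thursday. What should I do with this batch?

Keep this batch in high salt and skip the 100 mM dialysis. The salt drop is the likeliest cause, and an A260/280 of 1.1 suggests bound nucleic acid, which can coprecipitate with the protein.

If it's still on the nickel, wash with 10 to 20 column volumes of buffer containing 1 M NaCl, then elute as usual. Aim for a ratio near 0.6, blanked against elution buffer. If it's already off or the ratio stays high, rebind after desalting and wash, or use heparin if it tolerates about 250 mM salt for loading.

Desalt promptly into 20 mM Tris or HEPES pH 7.5, 300 to 500 mM NaCl, 5 mM magnesium, 5% glycerol and 0.5 mM TCEP. You only need 1.4 mg/mL, so dilute to about 2 and avoid reconcentrating. Measure by Bradford, since nucleic acid inflates A280.

Tonight, hold small aliquots at 150, 300 and 500 mM salt, then spin and use the lowest that stays soluble. If all go cloudy, move the pH at least a unit from the pI, and try 1 mM EDTA before desalting to remove leached nickel.

ITC is workable in high salt, though binding to a charged ligand may weaken. Make up the ligand in exactly the same buffer, and if solubility is limiting, try 20 µM protein in the cell.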